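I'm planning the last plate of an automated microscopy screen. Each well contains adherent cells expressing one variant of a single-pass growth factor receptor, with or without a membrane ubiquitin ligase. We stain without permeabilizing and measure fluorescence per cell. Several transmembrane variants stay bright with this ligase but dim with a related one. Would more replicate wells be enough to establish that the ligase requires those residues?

More wells would confirm resistance without explaining it. A new side chain can obstruct one ligase even where the original was unnecessary, and those cells look just as bright as cells whose receptor lost a recognition site.

Spend the plate on a receptor whose entire hydrophobic segment is polyvaline of unchanged length. Preserve the anchoring residues, juxtamembrane regions and cytoplasmic lysines. Include wild type, a resistant tail truncation and receptor-negative wells, and test both ligases.

Check that the replacement has comparable surface staining without ligase, since defective assembly or delivery voids the test. Then calculate 1 − (log P − log B)/(log M − log B) from geometric mean cell intensities in ligase-positive (P), ligase-free (M) and receptor-negative (B) wells.

A score near wild type makes the replaced side chains dispensable, though native valines need a polyleucine check. A score near the truncation supports a requirement, especially if the related ligase still works. Follow that outcome with add-backs, and use spare wells to scan both flanks. Neither outcome demonstrates physical contact.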